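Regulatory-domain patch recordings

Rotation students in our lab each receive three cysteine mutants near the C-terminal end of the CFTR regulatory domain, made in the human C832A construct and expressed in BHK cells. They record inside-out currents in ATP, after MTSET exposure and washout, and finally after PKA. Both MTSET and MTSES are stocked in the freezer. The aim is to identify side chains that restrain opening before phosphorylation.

1. Put unaltered C832A through your protocol first, because MTSET boosts it two- to threefold in either phosphorylation state.
2. Calculate I(after MTSET)/I(ATP alone) after leak subtraction, and demand a significant excess over C832A. Tripling that persists after washout proves nothing about your cysteine, whereas responsive positions can reach about ten- to twentyfold before PKA.
3. Keep MTSES off your mutants, since 50 µM irreversibly removes much of the background's current.
4. Confirm both effects on parent patches yourself, because they are not seen consistently across laboratories.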